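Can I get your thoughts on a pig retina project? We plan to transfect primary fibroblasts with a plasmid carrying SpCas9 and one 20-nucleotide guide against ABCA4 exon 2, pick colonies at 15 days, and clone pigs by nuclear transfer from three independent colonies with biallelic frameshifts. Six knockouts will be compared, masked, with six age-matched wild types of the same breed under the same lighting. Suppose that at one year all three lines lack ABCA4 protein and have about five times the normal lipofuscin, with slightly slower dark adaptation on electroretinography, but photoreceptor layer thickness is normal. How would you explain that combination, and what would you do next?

The obvious reading is that you have modelled early ABCA4 disease, before substantial photoreceptor loss. ABCA4 flips N-retinylidene-phosphatidylethanolamine across disc membranes so that retinal can be cleared. Without it, more retinal forms bisretinoids, which the pigment epithelium ingests with shed outer segments and stores as lipofuscin. Slower clearance of retinal can also delay recovery after a bleach. Both changes can precede cell death by years, so normal thickness at one year is quite compatible with them.

What could undo this is an unintended Cas9 mutation, since cloning passes every change in a donor cell to the pig. A chance mutation in one colony cannot explain a result shared by three independent lines, however. The shared guide could cut the same secondary site repeatedly, but that site would have to be disrupted in all three colonies and happen to produce the very features expected from losing ABCA4, which you have shown is absent. That is too unlikely to change the interpretation.

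Next I would follow the animals over time, for example every six months, with quantitative fundus autofluorescence, optical coherence tomography and electroretinography, including recovery after bleaching. Pay particular attention to the cone-rich visual streak, the pig's nearest equivalent of the macula, where local loss could be missed by full-field recordings. In tissue, measure A2E and related bisretinoids by HPLC or mass spectrometry, count cones, and examine the pigment epithelium for stress. Breeding the lines would provide animals for longer follow-up and treatment studies, in which lipofuscin accumulation is already a large, usable endpoint.

The straightforward explanation holds: ABCA4 loss has caused lipofuscin accumulation and a mild functional defect, with the photoreceptor layer still preserved. Follow-up will tell you whether and when it degenerates.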